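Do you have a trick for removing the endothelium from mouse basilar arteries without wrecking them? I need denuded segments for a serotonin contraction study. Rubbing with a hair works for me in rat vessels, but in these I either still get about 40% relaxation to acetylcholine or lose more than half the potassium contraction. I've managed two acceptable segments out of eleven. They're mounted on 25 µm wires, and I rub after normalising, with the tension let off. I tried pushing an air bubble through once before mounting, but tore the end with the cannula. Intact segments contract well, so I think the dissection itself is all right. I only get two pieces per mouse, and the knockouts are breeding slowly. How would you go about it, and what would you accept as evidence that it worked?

I'd go back to air, but deliver it after mounting so you never cannulate the vessel. With the wires slack, lower the bath level, bring a fine pulled glass pipette up to the lumen opening and pass air gently through for about 30 seconds, keeping the outside wet. Refill, rest for 30 minutes, then normalise and test. Treat that timing as a starting point and repeat if needed.

If access is awkward, perfuse the whole artery through a vertebral stump before cutting segments, then discard the cannulated end. A brief flush of dilute Triton X-100 is a last resort because it easily damages such a thin media. Hair is probably just too thick alongside two wires, so if you rub again, use another 25 µm wire. Practise on surplus wild types first.

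I'd accept under 10% relaxation to 10 µM acetylcholine on stable tone, a potassium response at least 70 to 80% of its value before denudation (or of the intact partner's), and preserved relaxation to nitroprusside. Set those limits beforehand, confirm that intact segments relax well, and validate a few preparations with en face CD31 staining.

Use one intact and one denuded piece per mouse. If the yield stays poor, 100 µM L-NAME plus 10 µM indomethacin spares your knockouts, though it tests only NO and prostanoid involvement.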